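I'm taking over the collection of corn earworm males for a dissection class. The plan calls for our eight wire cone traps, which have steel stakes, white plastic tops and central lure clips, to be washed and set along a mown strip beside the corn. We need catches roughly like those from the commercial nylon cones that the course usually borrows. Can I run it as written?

Wire cones make me pause, since bait alone may not bring an insect all the way to an object it can barely see. Earworm males apparently use brightness against foliage as well as pheromone, and an entirely gray cone can take fewer than half as many as a white nylon one. That would leave the class short.

For that penalty to apply, though, the trap has to lack a bright surface, and ours have white tops. A wire cone fitted that way can match a nylon trap, which is all I've been asked for. The tops will be clean, and the mown strip will keep them in view.

The plan is ready. I'll set the traps as they are, with entrances at the customary 1 to 1.5 meters, clip in the lures and collect each morning.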